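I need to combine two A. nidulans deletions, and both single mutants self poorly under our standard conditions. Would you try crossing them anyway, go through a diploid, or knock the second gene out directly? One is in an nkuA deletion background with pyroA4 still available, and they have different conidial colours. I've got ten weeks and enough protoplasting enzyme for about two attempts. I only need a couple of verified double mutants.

I'd cross them now, since poor selfers often complement each other and it costs no enzyme. Set up several thick plates, forcing with complementary auxotrophies if available. After two to three weeks, find cleistothecia giving both parental colours and PCR about 24 progeny. Expect a quarter to be doubles if the genes are unlinked, and include small colonies.

Meanwhile, build a deletion cassette with A. fumigatus pyroA and 1 kb flanks. If you have no hybrids by week four, transform the nkuA deletion strain, leaving time for both attempts. Start there if the genes are tightly linked. I'd skip the diploid, which adds haploidisation and only readily combines genes on different chromosomes.

Purify your doubles, confirm both deletions and loss of both coding regions, and check which nkuA allele they carry.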